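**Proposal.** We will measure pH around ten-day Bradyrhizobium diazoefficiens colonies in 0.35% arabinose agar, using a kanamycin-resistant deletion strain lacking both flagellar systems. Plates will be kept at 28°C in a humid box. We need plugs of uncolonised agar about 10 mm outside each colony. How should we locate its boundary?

**Review.** Drying is the obvious worry with such long incubations, but the humid box covers it.

Judging occupancy by appearance invites another, since a rule learned on one material can misdescribe the next. Fluorescent proteins rated bright when purified can, for unknown reasons, disappoint in fish embryos. Similarly, extrapolating from broth turbidity can underestimate swimming Bradyrhizobium a hundredfold: clear agar holds about 10⁷ CFU/ml at 4 mm, and 10⁸ between colonies. Haze and advance swimmers are probably responsible.

But cells must travel to populate distant agar, and yours have no flagella. They will stay in a compact colony around the inoculation point, so the visible boundary will serve. Mark it on the underside of the dish, measure 10 mm outward, and take your plugs there as usual.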